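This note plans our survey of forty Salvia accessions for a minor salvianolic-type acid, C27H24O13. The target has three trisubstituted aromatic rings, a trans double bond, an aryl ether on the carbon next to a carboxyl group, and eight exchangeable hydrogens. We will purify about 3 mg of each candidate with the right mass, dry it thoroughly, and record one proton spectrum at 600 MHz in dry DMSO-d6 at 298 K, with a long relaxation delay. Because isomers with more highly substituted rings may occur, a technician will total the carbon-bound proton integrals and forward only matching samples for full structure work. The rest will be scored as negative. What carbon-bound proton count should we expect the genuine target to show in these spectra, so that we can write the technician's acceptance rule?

The formula gives 24 − 8 = 16 carbon-bound hydrogens. A structure like salvianolic acid K agrees: nine aromatic, two vinyl, three in the CH2–CH unit and two in the CH(OH)–CH(OAr) unit give 9 + 2 + 3 + 2 = 16. But would a genuine sample necessarily integrate to that?

Your long delay disposes of saturation, and 3 mg is ample at 600 MHz. The hydrogen beside the ether and carboxyl should not be lost to deuterium, because dry DMSO-d6 offers no readily exchangeable supply. Drying also limits interference from water near the benzylic CH2 signals.

The solvent has other effects, however. Dry DMSO keeps hydroxyl protons visible. Phenols and acids should lie mostly downfield, but the alcohol could fall among the oxygenated methines and raise the apparent count to 16 + 1 = 17.

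DMSO is also viscous, and this flexible diacid has many hydrogen-bonding groups. Slow conformational exchange or association at 298 K could broaden signals around the crowded ether linkage, including those of neighbouring rings, until they are partly lost in the baseline. This is an inferred risk, but neither drying nor a long delay excludes it. Missing aromatic intensity would mimic precisely the more substituted isomers you intend to reject, and the error could recur in every positive accession.

I am confident that the molecule has 16 carbon-bound protons, but not that these spectra will show all 16 cleanly. Have the technician set a sharp trans-vinyl doublet, with a coupling near 16 Hz, to one proton and forward samples totalling about 16, excluding recognisable hydroxyls. Mark other samples of the right mass as unresolved, whether they read high or low.

Before scoring any of those negative, recover it and record a fresh spectrum in methanol-d4, which removes the hydroxyl signals and should reduce such broadening. I expect the genuine target to show 16 there, allowing for methines overlapped by the water peak.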